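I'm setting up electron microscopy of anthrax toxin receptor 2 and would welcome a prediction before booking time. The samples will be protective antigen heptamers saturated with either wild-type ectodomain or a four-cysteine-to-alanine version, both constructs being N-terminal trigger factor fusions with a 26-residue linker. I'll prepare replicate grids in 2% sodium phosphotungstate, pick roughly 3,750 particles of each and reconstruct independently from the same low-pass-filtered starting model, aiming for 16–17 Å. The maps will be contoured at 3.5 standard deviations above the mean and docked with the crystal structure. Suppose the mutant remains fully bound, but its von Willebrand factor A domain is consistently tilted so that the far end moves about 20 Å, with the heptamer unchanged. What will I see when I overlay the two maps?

The signal begins as a receptor domain bound to protective antigen, and must survive staining, averaging and contouring. On the grid, receptor could dissociate or drying could distort its pose. However, binding is tight, the samples are saturated, and neutralised phosphotungstate should preserve the prepore. Some flattening is likely, but it should affect both complexes similarly and is unlikely to erase a consistent tilt.

During alignment, the trigger factor tags add considerable mass, at roughly 50 kDa each. To distort the receptor density, they would need to occupy reproducible positions beside it or dominate the alignment. A 26-residue linker allows them to wander over tens of ångströms, while the roughly 440 kDa heptamer provides a rigid reference. The tags should therefore average into diffuse background, mostly below the 3.5 standard deviation contour. They are also common to both samples.

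In the final map, the question is whether enough displacement remains. A domain roughly 40 Å long whose tip moves 20 Å has rotated by about 30 degrees, shifting its centre by roughly 10 Å. That is detectable at 16–17 Å resolution, since a lobe can be located more precisely than the nominal resolution. The shared, filtered starting model should not suppress a change this large.

The overlay should show coincident heptamers and receptor lobes that overlap near their attachment sites but diverge towards their tips, by approximately 20 Å. The wild-type docking pose will protrude from the mutant density and require a rigid-body tilt to fit. Trigger factor should be largely invisible, and individual loops and disulfides will be unresolved.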